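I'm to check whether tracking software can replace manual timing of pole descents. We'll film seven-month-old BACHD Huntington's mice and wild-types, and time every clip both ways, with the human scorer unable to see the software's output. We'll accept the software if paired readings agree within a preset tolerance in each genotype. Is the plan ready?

The scorer can't be swayed by the software, since its output is hidden. More interesting is that descent time reflects things besides skill, and such mixed scores can flatter whichever group has more of the extras. Impaired BACHD mice can reach the floor before controls, possibly by sliding or hurrying. Findings differ across labs, so a study of coordination would need to check that on its own pole.

To be misled, though, I'd have to translate seconds into ability. I'm only comparing two readings of the same descent. A slide lasting two seconds should get two seconds from both methods, and any disagreement is exactly what we're looking for. Whichever genotype is faster, the acceptance test holds. I'll run it as written.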